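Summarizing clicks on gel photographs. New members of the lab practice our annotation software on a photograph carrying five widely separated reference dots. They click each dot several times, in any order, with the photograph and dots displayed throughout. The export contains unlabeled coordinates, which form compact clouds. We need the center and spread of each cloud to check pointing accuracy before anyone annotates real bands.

1. Establish what produced the clouds. When people recall randomly placed dots, the number of attracting regions is unknown, and fitting a few prototypes can undercount and misplace them. That calls for passing responses along chains of observers and estimating the whole density. Here people point at five visible targets, so memory plays no part and the count is known.

2. Fit five centers as usual. Run k-means with k = 5, starting at the reference coordinates. The wide spacing makes it clear which target each click belongs to.

3. Plot the assignments over the photograph. An accidental click can drag a mean, so flag isolated points and record any exclusions.

4. Subtract each reference position from its fitted center, and calculate horizontal and vertical standard deviations. The offset measures systematic pointing error, while the deviations measure repeatability.

5. File the results with the zoom level and input device, because both can affect accuracy. These five summaries answer the question, and no further collection is needed.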